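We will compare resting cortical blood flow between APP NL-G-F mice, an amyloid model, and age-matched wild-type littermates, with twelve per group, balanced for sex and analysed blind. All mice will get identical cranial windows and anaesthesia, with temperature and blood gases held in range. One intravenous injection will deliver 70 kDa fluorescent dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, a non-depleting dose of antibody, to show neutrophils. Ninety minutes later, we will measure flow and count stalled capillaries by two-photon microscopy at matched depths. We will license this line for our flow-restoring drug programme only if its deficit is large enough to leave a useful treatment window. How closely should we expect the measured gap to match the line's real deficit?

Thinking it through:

Windows and anaesthesia both alter cortical flow, but identical preparation, controlled blood gases and blinding remove the obvious biases between groups. Tracer amounts of dextran should affect both similarly. Sampling matters somewhat: if flow varies by 15 percent between mice, twelve per group gives a standard error of about six percentage points on the gap. That blurs the estimate without pushing it either way.

The antibody could push it one way. Neutrophils lodging in capillaries are a cause of reduced flow in amyloid mice, and anti-Ly6G at higher doses can release those stalls within minutes, before any depletion. Calling this dose non-depleting therefore does not establish that it is inert, so I need to know whether it occupies much of its target.

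A 30 gram mouse receives 3 micrograms, which is 20 picomoles, or about ten trillion molecules. In a little over a millilitre of plasma, that starts near 15 nanomolar, enough for substantial binding by a good antibody. A few million circulating neutrophils, allowing a hundred thousand sites each, offer only a few hundred billion sites. Marrow will absorb some antibody, but circulating cells meet it first and could be heavily coated throughout the ninety minutes. Coating does not prove that adhesion changes, but I cannot dismiss it on dose.

Giving both groups the same injection would not cancel this. Wild-type mice have few stalls to release, whereas the mutants may have many, so the label could selectively improve mutant flow, although some labs see this effect and others do not. You could then reject a useful line because the measurement had partly treated it.

I would not count on a close match, and I see a credible risk that the gap will understate the real deficit, though I am unsure by how much. Measure flow and stalls with dextran alone first, then inject the antibody and revisit the same vessels to identify neutrophils. Base the licensing decision on the gap measured before the antibody.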